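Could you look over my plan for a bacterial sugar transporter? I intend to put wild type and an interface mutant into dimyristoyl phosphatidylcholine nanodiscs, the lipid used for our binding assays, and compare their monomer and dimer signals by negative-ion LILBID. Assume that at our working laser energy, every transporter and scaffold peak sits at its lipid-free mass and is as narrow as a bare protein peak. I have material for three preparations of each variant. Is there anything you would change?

I would run it as planned. The choice of lipid becomes a resolution problem when lipids survive desorption on the protein, spreading each species over many masses until neighbors overlap. In that situation, dimyristoyl phosphatidylglycerol (DMPG) is the usual choice for negative-ion work. Judged by peak width, it leaves about half as many lipids on the scaffold of an empty disc as your lipid does.

Your ions, however, have lipid-free masses and bare protein widths. They carry no adducts for a different lipid to remove. Switching would use up material and oblige you to confirm activity and oligomeric state again, since a new lipid can alter how a protein assembles.

Check each preparation for homogeneity by size exclusion. Use the same buffer, loading and laser energy for both variants, and assign monomers and dimers from their calculated masses. Then compare the relative dimer signals across the three preparations, bearing in mind that the laser can dissociate some complexes. Keep the phosphatidylcholine discs, which also match your binding assays.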